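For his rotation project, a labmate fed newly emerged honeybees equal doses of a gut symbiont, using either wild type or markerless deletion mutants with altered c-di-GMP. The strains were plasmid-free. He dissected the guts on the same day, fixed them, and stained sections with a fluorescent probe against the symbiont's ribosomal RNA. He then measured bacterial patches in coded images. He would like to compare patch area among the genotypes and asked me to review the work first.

His comparison can go ahead. The thing I look for in experiments like this is a biosensor expressed inside the living bacteria. When its output climbs with c-di-GMP, it can interfere with aggregation in the highest-level strain and distort the ranking. Such experiments need morphology from other animals carrying plainly labeled bacteria.

His bacteria, however, carried no reporter while they were in the bee. Fluorescence was added after fixation, when the cells could no longer respond to it. Every genotype built its patches without any sensor to express, so a parallel set of GFP strains would answer no open question.

He should apply one segmentation rule to sections from the same gut region, with the usual negative control to set the staining background. He should summarize area and patch count for each bee, retain bees with no patches, and compare genotypes while accounting for shared cages. Differences can then be reported as effects of genotype on patch size in fixed tissue, with confidence intervals.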